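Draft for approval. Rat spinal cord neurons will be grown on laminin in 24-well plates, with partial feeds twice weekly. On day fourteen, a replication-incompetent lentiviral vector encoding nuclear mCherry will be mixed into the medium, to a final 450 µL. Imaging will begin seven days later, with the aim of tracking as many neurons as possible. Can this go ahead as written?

Comments. The cells get two weeks to embed themselves before the label is offered. An embedded target can be fully receptive and still be missed, because little reagent arrives. Proteomics has a possible counterpart: protein aggregated on beads yields fewer identifications after a mild overnight digest than after a hot, rapid one, perhaps because the aggregates stay closed to the enzyme.

Here the likely obstacle is hyaluronan-rich matrix, and the cost would be neurons lost from tracking. In cortical cultures this matrix appears to restrict lentiviral access, and 10–30 U/mL hyaluronidase improves transduction without detectably increasing death. Your cells are different and older, and the benefit shrinks with age, so run a pilot first.

1. Dissolve fresh hyaluronidase in complete medium at 30 and 90 U/mL.
2. Leave 300 µL in each well, minus the vector volume.
3. Add 150 µL of warm stock or plain medium, then vector, and leave for at least 48 hours.
4. Measure death at three and seven days, and labelling among NeuN-positive cells at seven.
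5. Adopt the dose that improves coverage most without altering survival or morphology.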